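Is staying attached the same as having arrived? In a migration assay, cells crawl through a porous membrane and are counted underneath. Over a day or more, some let go and sink. A treatment that weakens adhesion can therefore appear to hinder migration. Any count of retained material risks confusing how much was there with how well it held on.

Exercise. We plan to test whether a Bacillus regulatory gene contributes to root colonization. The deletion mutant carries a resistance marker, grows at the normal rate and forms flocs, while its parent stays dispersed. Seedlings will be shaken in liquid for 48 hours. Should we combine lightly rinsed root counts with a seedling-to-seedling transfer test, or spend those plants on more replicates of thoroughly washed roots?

Solution. The genotypes may differ in how well their growth survives handling. Biofilm lost in the wash is equivalent to the sunken cells: it reached its destination but goes uncounted. Because floc-formers can build thick layers that shear away, the mutant could seem defective even if it colonizes better. Extra replicates would only make that error more precise.

Choose the first design. Limit rinsing to two slow dips, and compare photographs taken before and after. For each genotype, plate six roots directly and place six other colonized seedlings beside sterile ones in fresh medium. Plate the recipients 48 hours later. If the mutant sheds heavily but spreads well, report its direct count as a minimum, and do not claim a colonization defect.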